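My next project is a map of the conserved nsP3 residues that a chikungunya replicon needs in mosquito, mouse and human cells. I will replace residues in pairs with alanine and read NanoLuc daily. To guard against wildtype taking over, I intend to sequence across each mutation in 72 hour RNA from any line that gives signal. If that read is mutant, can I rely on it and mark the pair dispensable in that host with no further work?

You can rely on it to detect wildtype takeover, yes, and you have chosen the right cells and time. There is a double-alanine chikungunya replicon whose RNA in a mosquito line is still overwhelmingly mutant at 24 hours, mixed at 48 and overwhelmingly wildtype at 72. Sequencing shows this, while the reporter looks normal.

A mutant read alone does not make the pair dispensable, however. It could come from transfected RNA that never replicated, or from a genome rescued by a change outside your amplicon. I would proceed like this.

1. Put RNA aside with every daily reading, so you can trace any change back. Carry wildtype and polymerase-dead replicons in all three lines.

2. Do your RT-PCR and Sanger sequencing on the late samples from each line with signal. A clean result in one host does not cover another: that same replicon shows only mutant sequence in mouse cells at 48 hours. Add the input transcript and a control with reverse transcriptase left out, and examine the traces for minor peaks.

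3. When wildtype is visible, leave that position on the map unassigned. Repeating with a newly isolated, verified clone is the first thing to try, although it offers no protection against reversion and needs its own sequencing.

4. When only mutant is visible, measure the RNA by quantitative RT-PCR. It must stand clearly above the polymerase-dead level in the same line to count as replicated.

5. Sequence the rest of the coding region from those samples, looking for second-site changes that could compensate.

6. Before describing a stable mutant's defect as particular to a host, consider how efficiently wildtype amplifies in each line and the cooler temperature of the mosquito cultures.

Mark a pair dispensable in a host when the signal is close to wildtype and the RNA has amplified, kept both alanines and acquired nothing that compensates.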